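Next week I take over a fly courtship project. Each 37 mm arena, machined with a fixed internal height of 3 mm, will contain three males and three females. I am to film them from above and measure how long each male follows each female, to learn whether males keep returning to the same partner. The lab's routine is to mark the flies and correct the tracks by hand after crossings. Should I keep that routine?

The trouble I know about with group filming comes from lowering the lid to get cleaner identities. In w1118 flies, going from 3 mm to 2 mm changes walking, more so in females, and can alter a measured sex gap. These chambers are fixed at 3 mm, so nobody is giving up headroom for easier tracking.

Could I skip the corrections and take one average per video? That works for single-sex groups when only the group's behaviour matters. My arenas hold both sexes, and my question is about particular pairs. One swap between females could make a persistent male appear to change partners. A swap across the sexes could credit his following to a female. No average can recover who did what.

So the routine fits the job. I'll confirm that the marks are visible on camera, have the software flag overlaps, and check identities before and after each one. I'll repair any swaps before totalling following time for each pair, and remember that flies sharing an arena aren't independent. The marking and hand correction stay in the schedule.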